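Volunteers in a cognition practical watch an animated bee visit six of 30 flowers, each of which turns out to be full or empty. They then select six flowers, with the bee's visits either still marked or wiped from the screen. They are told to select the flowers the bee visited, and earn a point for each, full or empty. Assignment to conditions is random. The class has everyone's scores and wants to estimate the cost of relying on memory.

Subtract the wiped group's mean score from the marked group's mean, and report that as the memory cost. The justification follows from how points are earned.

Suppose a volunteer has access to r of the six visited flowers and guesses the rest. There are 6−r guesses among 30−r flowers, of which 6−r are correct. The expected score is therefore r + (6−r)²/(30−r), which rises with r. Visible marks make r equal to six, while wiping them leaves only what was retained. The score difference thus tracks lost locations.

This reasoning would fail if points came from finding nectar. Hiding the visits might then lead some people to repeat them all, wasting picks on empty flowers despite perfect location recall, and each person's strategy would need classifying first. Here, however, reproducing the visits is the assigned goal. An exact copier earns six points and cannot contribute a deficit.

Average the trials within each volunteer and take the difference between groups. Build a Welch confidence interval using the standard error √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its size.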